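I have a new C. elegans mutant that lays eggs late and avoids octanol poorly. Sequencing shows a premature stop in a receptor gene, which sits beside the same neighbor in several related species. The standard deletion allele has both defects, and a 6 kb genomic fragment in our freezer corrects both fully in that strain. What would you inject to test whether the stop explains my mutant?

Inject the 6 kb fragment. Overlapping fosmids reaching far to both sides are worthwhile when a causal noncoding variant lies outside the gene or a short transgene corrects only some defects. Your lesion is coding, and this fragment already corrects both defects in the deletion strain, which outweighs the weak hint from the conserved neighbor.

Establish at least three independent lines with a fluorescent marker, along with marker-only controls. Assay egg laying and octanol avoidance separately, at least three times per line. Rescue of both would support your assignment.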